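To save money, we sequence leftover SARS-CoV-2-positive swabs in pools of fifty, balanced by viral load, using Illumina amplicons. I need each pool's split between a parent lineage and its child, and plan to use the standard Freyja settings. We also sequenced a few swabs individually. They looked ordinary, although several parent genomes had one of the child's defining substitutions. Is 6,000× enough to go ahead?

Those parent genomes carrying the child's substitution matter more than your depth. With one barcode per lineage, that allele counts as evidence for the child, and extra reads or bootstraps won't reveal the misallocation.

Run WEPP on your reads, primer positions and reference, using a complete, current mutation-annotated tree that includes that parent branch. Let it select and fit individual haplotypes, then sum them by lineage. Report a joint total if indistinguishable haplotypes cross the boundary. Check the split by simulating known pools from your individually sequenced genomes.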